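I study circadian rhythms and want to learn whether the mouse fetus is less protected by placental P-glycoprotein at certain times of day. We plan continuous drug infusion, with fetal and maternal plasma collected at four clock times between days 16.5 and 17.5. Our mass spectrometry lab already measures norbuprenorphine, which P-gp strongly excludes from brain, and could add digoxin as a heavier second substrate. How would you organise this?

Either drug could give you a flat curve despite a real rhythm. Both are narrower than the roughly 1.4 nm gap junction pores joining the placenta's two syncytial layers, so they may pass from cytoplasm to cytoplasm without meeting the P-gp in between. Digoxin's extra mass doesn't help, because width and membrane permeability are what seem to count.

First, set up an assay for paclitaxel, a wider, lipophilic substrate, sensitive to 0.2 ng/mL. The width criterion is provisional, so confirm responsiveness using an inhibitor or knockouts.

Next, pilot a 48-hour subcutaneous infusion at around 3 µg/h. Check how quickly concentrations settle, since slow equilibration will blunt and delay any daily oscillation.

At every clock time, obtain fetal and maternal unbound fractions by equilibrium dialysis. Multiply each concentration by its own fraction before forming the ratio. Fetal albumin roughly triples over the two days before day 17.5, which could otherwise pass for a time-of-day effect.

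Finally, sample across more than one cycle to help separate rhythm from maturation, and measure labyrinth MDR1A and MDR1B alongside.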